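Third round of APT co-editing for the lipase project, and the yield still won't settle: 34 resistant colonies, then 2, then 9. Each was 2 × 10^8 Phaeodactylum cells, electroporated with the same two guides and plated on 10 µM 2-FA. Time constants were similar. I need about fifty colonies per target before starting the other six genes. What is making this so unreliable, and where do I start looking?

I'd look first at the state of the cells. Similar time constants show that the samples had similar conductivity, but say little about uptake or survival. My order of suspects would be:

1. The cultures differed at harvest. Keep them exponential for several transfers, then harvest at the same density, around 2 to 4 × 10^6 cells/ml, and the same point in the light cycle. Keep washes quick and consistent.
2. Recovery or plating varied. Edited cells stay sensitive until their existing APT protein is depleted. Compare two and six days of recovery, then spread equal numbers on fresh plates. Longer recovery also produces more siblings. If your 2-FA agar lacks adenine, add 5 µg/ml. It may not cure the swings, but it can substantially improve knockout recovery while 2-FA still kills unedited cells.
3. The editing reagents are deteriorating, which would fit your first round being best. Use single-use aliquots and, if this is RNP, assemble it fresh and check cutting on an APT amplicon.

Next round, run two independent cultures with two cuvettes each and one reagent mix, plus a mock. Plate dilutions without drug or adenine just after pulsing. Differences between cultures implicate the cells, differences between paired cuvettes implicate handling, and good survival with few resistant colonies points to delivery, reagents or selection. The gain from adenine is uncertain in size, so split each sample, including the mock, between 2-FA plates with and without it.

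Genotype your existing 45 now, because the lipase co-editing rate may mean you need fewer than fifty. Otherwise, at your average of 15, pool four or five electroporations per target, or fall back on episome conjugation.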